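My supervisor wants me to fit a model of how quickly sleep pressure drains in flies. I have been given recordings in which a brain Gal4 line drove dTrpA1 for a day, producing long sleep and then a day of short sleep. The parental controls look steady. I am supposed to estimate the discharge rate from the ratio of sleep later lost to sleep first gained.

That ratio assumes the gain caused the loss. But this driver might induce sleep through the brain and reduce it later through the ventral nerve cord, making my rate meaningless. Parental controls would look steady regardless.

Before fitting, I need parallel runs with and without tsh-Gal80, plus imaging showing cord expression gone and brain targets intact. I will correct each phase for baseline and controls, then test Gal80's effect on each. If comparable induction leaves no drop, I have no discharge to fit. If both survive, I can fit provisionally, with homeostasis still unproven.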